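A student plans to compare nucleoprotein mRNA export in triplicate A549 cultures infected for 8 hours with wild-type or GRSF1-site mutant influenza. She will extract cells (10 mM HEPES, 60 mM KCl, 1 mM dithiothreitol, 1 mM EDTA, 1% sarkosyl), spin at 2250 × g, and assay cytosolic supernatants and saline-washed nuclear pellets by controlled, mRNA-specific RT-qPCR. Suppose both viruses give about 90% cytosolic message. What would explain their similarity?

The thing to check is whether there would still be nuclei to pellet. This style of fractionation was developed with mild nonionic detergents such as NP-40, which dissolve the plasma membrane while leaving the lamina and chromatin to hold the nucleus together. A low-speed spin separates the compartments only because that structure survives.

Sarkosyl is an anionic detergent, and at 1% it disrupts nuclei, strips proteins from chromatin and releases nuclear ribonucleoproteins. Nothing in this buffer would protect them, and EDTA removes the divalent cations that help stabilise nuclei. Influenza mRNA awaiting export would enter the supernatant along with message that had already left. The pellet would probably be scant or viscous, containing DNA, debris and trapped RNA.

A little leakage would merely narrow a real difference, but here release is likely to be extensive. As a rough illustration, if wild-type message were 20% nuclear and mutant message 60% nuclear, releasing 85% of nuclear RNA would make them read 97% and 91% cytosolic. Variable trapping in the pellet could easily obscure what remained. Specific, well-controlled RT-qPCR cannot restore the lost information about location.

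The likeliest explanation for the similarity is therefore that the extraction lysed the nuclei in both infections, with 90% reflecting how much message was solubilised. It would say little about whether the GRSF1 site affects export. She should replace sarkosyl with about 0.1–0.5% NP-40 or IGEPAL for a few minutes on ice, include magnesium in place of EDTA, and spin at around 500 × g. Before repeating the comparison, she should confirm in infected cells that nuclei look intact, that U6 or MALAT1 RNA stays in the pellet, and that tubulin is in the supernatant. Running those markers on the sarkosyl fractions should expose the problem, and mRNA-specific FISH would give an independent measure of export.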